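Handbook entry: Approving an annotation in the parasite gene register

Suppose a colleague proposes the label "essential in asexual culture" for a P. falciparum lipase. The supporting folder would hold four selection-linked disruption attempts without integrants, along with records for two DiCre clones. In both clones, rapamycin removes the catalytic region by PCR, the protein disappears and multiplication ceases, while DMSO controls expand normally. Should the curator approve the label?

Empty selections arise both when a gene is essential and when disruption of a dispensable gene fails, so they mislead when they are the only evidence. This folder also shows verified inactivation stopping proliferation.

1. Cite the excision, protein and growth records, because they establish essentiality in independent clones.
2. File the four attempts as background, since the verdict holds whatever made them fail.
3. Record the strain and medium, which define the label's scope, and approve the annotation as proposed.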